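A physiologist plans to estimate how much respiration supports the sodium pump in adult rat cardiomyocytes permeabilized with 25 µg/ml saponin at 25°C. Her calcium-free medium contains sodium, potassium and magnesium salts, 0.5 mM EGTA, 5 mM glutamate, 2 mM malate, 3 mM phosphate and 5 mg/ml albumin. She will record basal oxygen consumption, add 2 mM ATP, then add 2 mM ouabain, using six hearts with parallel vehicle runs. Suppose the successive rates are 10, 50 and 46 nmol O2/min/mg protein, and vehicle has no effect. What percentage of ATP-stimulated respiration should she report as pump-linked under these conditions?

Added ATP is hydrolysed by cellular ATPases, and the resulting ADP stimulates respiration by 50 − 10 = 40 nmol O2/min/mg. Ouabain removes 50 − 46 = 4 of those units, and the unchanged vehicle runs exclude solvent effects or rundown.

A concentration of 2 mM sounds high enough to ask whether ouabain is inhibiting the mitochondria themselves. However, the rat's predominant cardiac pump isoform, α1, is unusually resistant, so millimolar ouabain is appropriate for full inhibition, and the respiratory chain is not a recognised target. Ouabain's usual route to disturbing mitochondria is sodium accumulation followed by calcium overload in intact cells. Here the sarcolemma is permeabilized, so the bath fixes the sodium concentration, and the calcium-free medium with EGTA prevents calcium loading. The fall can reasonably be assigned to the loss of ADP supplied by the pump.

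The denominator should be the ATP-stimulated increment, because the total of 50 includes basal respiration. She should report 4/40, or about 10% of ATP-stimulated respiration, as pump-linked under these conditions.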